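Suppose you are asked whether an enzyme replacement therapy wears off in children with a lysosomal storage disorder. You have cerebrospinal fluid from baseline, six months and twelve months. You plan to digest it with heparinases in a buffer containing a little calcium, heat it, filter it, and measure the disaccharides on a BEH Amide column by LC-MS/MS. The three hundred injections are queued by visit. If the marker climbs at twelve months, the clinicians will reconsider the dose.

A hasty analysis could announce a relapse that never happened. These columns have been reported to lose resolution quickly with calcium-containing digests. As a neighboring isomer slides into your marker peak, the area grows, and your twelve-month samples happen to run last.

Randomize the order, certainly, but that only spreads the error around. To protect the separation, add EDTA to 2.5 mM, in excess of calcium and magnesium. Multiply the digest volume by 2.5 and divide by the stock's millimolar concentration minus 2.5. That is the volume to add, to standards and blanks too. Do it after digestion, because the enzymes use calcium, and then heat at 95 °C for ten minutes.

Why bother, if heat stops the reaction? Because calcium survives both heating and ultrafiltration. And make that filter regenerated cellulose, as polyethersulfone and polypropylene plates can bleed PEG-like material.

Now, the evidence comes from a single laboratory, and calcium is only the presumed culprit. So reinject one pool throughout, and believe a rebound only if that pool's resolution and concentration hold steady.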